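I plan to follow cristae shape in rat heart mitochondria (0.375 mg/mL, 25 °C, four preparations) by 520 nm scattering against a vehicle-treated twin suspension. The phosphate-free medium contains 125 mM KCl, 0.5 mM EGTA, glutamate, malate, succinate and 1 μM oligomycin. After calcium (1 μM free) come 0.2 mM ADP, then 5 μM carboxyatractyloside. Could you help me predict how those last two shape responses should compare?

ADP and carboxyatractyloside both act on the adenine nucleotide translocase, which is very abundant in the heart inner membrane. ADP favours its matrix-facing conformation, associated with a contracted membrane configuration that scatters more light. Carboxyatractyloside locks it in the cytosol-facing conformation. The dose, about 13 nmol/mg, exceeds the few nmol/mg of carrier, and binding is tight enough to override 0.2 mM ADP. Oligomycin prevents the phosphorylation-driven change that ADP would otherwise cause.

Scattering also responds to swelling and shrinkage, so volume changes could masquerade as changes in folding. To dominate, however, they would require appreciable net solute movement triggered by each addition. The additions are osmotically negligible against 125 mM KCl, ATP synthesis is blocked, and there is no added phosphate to accompany cation uptake. The twin suspension accounts for dilution and shared drift.

The more specific route to swelling is permeability transition, which carboxyatractyloside promotes. Buffered calcium can accumulate in the matrix, but 1 μM free calcium without phosphate is a mild challenge for energised heart mitochondria during a short run at 25 °C. Widespread opening is therefore unlikely, and would appear as a large, continuing, cyclosporin A-sensitive fall instead of a small step to a plateau.

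The two responses should be opposite in direction and roughly equal in size. ADP should produce a small, prompt rise in scattering, measured as apparent absorbance, and carboxyatractyloside should reverse it to about the pre-ADP level. A slight overshoot is possible if some carriers were already matrix-facing before ADP was added.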